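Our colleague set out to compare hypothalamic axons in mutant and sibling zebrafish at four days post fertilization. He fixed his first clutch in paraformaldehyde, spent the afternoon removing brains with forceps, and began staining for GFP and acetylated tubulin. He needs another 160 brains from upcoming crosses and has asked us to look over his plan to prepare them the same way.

His preparation is sound, but repeating it means roughly thirteen hours of avoidable dissection. He should fix future clutches, once anesthetized, in 2% trichloroacetic acid in phosphate-buffered saline (PBS) plus 1% Triton X-100, refrigerated overnight. Washed larvae then need 10–20 minutes of rocking in PBS with 1 mg/mL collagenase, ending with rinses when they start coming apart. Swirled gently, they shed their brains intact. Leftover paraformaldehyde-fixed larvae may not respond this way. His two antibodies remain usable, though others need testing and bright-field anatomy becomes indistinct. Because losses are undocumented, he should first count recovery from one small batch.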